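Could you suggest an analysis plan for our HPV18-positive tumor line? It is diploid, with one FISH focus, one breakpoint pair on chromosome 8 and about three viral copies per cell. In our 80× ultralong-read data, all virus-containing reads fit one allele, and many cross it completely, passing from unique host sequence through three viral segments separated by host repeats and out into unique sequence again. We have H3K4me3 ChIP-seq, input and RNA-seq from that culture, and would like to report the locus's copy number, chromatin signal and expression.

Assign all three copies to chromosome 8 and analyze the viral reads as coming from that locus.

The time to hesitate is when an array has been inferred from shallow sequencing, a FISH focus and similar viral and flanking copy numbers. A virus-only tandem array can hide behind that evidence because it contributes only two host junctions. Your long reads would reveal such an array as consecutive viral genomes even without capturing its ends. Instead, they cover the mapped allele from end to end and account for all the viral DNA. You can proceed without a single-cutter Southern blot or fiber-FISH.

1. Build a consensus of the allele from the spanning reads, and annotate its viral segments, host repeats and junctions. Report the three copies as a direct count.

2. Give the depth estimate alongside it, calculated as 2 × viral depth / baseline host depth. Use only the retained viral region, since deleted portions would lower the average.

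3. Align ChIP and input to the human genome plus one HPV18 sequence. Using one viral reference keeps reads from identical repeats from being discarded as ambiguous. Filter both libraries identically.

4. Confirm enrichment at known active host promoters, normalize for library size, and calculate ChIP/input along the virus. Do not divide by three afterward, because the input contains those same three copies.

5. Present the result as the mean enrichment across this locus's copies. Short fragments generally cannot tell you which of the identical repeats carries the mark.

6. Quantify E6/E7 RNA, and use a splice-aware aligner to identify the fusion transcripts and their host portions.

Your figure can then show the assembled allele with the chromatin and RNA results attributed to it.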